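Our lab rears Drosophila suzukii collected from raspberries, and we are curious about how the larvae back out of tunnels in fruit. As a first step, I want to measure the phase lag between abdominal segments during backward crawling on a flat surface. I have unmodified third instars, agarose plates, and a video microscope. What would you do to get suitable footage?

I would knot one filament teased from dental floss around each larva's thorax, snug enough to dent the cuticle without cutting, and film with it still attached. Waiting will probably yield only scattered waves, and a prod is over in an instant, whereas the constriction keeps acting. In melanogaster it evokes 3–10 backward waves in a row, enough to estimate abdominal phase. Transfer to suzukii is uncertain, so first check that a few tied larvae give straight runs of three or more. Label the behavior as induced, and draw no conclusions about natural reversal frequency.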